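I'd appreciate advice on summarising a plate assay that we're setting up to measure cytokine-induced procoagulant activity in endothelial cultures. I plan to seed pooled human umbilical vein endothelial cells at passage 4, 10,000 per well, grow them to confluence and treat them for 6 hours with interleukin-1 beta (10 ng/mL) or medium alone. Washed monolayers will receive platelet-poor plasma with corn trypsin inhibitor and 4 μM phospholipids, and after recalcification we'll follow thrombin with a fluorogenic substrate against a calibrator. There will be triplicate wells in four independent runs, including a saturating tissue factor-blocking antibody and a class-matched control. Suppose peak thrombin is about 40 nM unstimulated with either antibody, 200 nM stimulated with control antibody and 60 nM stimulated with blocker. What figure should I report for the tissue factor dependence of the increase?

I'd first isolate the increase being explained. With control antibody, stimulation raises peak thrombin from 40 to 200 nM, a rise of 160 nM. With blocker, it raises it from 40 to 60 nM, a rise of 20 nM. The blocker therefore removes 140 of the 160 nM. Dividing by 200 would give 70%, but that includes a baseline that the blocker doesn't affect.

Then I'd ask whether anything else in the well could imitate that inhibition. The antibody might disturb the cells or plasma nonspecifically, but it would need a very large effect, and the class-matched control and unchanged baseline argue against one. Plastic can trigger contact activation, but corn trypsin inhibitor suppresses that, and the background is subtracted. Washing could expose phosphatidylserine, but all wells are washed alike and the added phospholipids reduce its influence. The fluorogenic substrate competes for thrombin, but is also common to all wells. None looks capable of producing a blocker-specific fall of 140 nM.

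I also wonder whether umbilical vein cells are peculiar. Other vascular beds could differ in response size, but tissue factor induction by interleukin-1 beta is a well-established response of cultured endothelium. Cell source limits how far the number generalises without changing its value in these cultures.

Finally, peak thrombin isn't linear in tissue factor concentration, so I'd attach the percentage to the measured readout. The remaining 20 nM could reflect a little unblocked activity or other cytokine effects, and doesn't establish a separate pathway.

I'd report that tissue factor blockade removed about 88% (140/160, or 87.5%) of the interleukin-1 beta-induced increase in peak thrombin in these umbilical vein cultures. Calculate that within each run from the triplicate means, then give the mean and spread across the four runs alongside the absolute peaks.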